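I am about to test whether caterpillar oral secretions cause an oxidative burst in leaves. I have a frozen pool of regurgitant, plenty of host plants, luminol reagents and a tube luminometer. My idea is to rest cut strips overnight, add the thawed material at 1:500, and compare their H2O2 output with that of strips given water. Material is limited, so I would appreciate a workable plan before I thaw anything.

Dialyze most of that pool first. Crude secretions can suppress luminol light even at 1:500, making responsive leaves look inactive. The inhibitor appears to be small, so heating or sterile filtration is unlikely to help, and further dilution also weakens the elicitor.

1. Save a little crude material, spin debris from the rest, and note the volume.
2. Dialyze it unheated in 3.5 kDa tubing, overnight against several changes of cold water.
3. Keep the contents of the tubing. Dose rested strips at 1:100, multiplying the added volume by recovered volume / starting volume.
4. Read treated strips and water controls beforehand and at about one, three and five hours. Convert with peroxide standards and subtract starting values.

Before using leaves, spike water and both preparations, at working strength, with 2 µM H2O2. After five minutes, the gain over unspiked tubes should be similar for dialyzed material and water. Otherwise, dialyze longer. This check matters because the evidence comes only from Mythimna loreyi on rice. Small elicitors may be lost, so restrict your conclusions to the large molecules retained.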